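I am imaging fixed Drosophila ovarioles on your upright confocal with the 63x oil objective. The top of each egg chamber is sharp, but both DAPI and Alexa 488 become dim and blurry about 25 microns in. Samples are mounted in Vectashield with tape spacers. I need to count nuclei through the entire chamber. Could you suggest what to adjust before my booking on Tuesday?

My best bet is spherical aberration from refractive index mismatch, compounded by scattering in the tissue. Vectashield is about 1.45 and oil is 1.518, so the focus deteriorates with depth in both channels.

Check the mount first, since tape can leave chambers floating below the coverslip. Focus from the inner glass surface to the top of a chamber. If the gap exceeds about 10 microns, use a thinner spacer so the chambers just touch a number 1.5 coverslip.

A glycerol or silicone objective, if available, is the easiest fix for your existing slides. Adjust its correction collar while viewing deep nuclei. Otherwise, mount a fresh batch in ProLong Glass by Saturday, allowing 48 to 60 hours to cure to about 1.52. Compare both mounts on Tuesday.

If young chambers then look clear but those from stage 8 onward stay murky, yolk scattering is the likely limit. Mount those between two coverslips and image from both sides. Poor antibody penetration is unlikely, as it wouldn't blur DAPI.

For counting, start with a pinhole of 1 Airy unit and 0.5 to 1 micron steps, and ramp laser power with depth, which restores brightness though not sharpness. Also try the 20x, which often resolves nurse cell nuclei through the whole chamber.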